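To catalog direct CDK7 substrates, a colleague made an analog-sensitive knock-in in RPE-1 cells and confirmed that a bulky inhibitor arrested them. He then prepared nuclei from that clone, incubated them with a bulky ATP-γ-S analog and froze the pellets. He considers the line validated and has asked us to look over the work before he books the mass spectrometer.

A site enters such a dataset only when the kinase thiophosphorylates enough unoccupied copies for the peptide to be detected. Growth arrest does not test this, and his clone could miss even familiar substrates. Unless his pellets give strong specific labeling and known targets, he should proceed as follows.

Most importantly, express tagged analog-sensitive CDK7 in the knock-in clone. Show the increase on an immunoblot, and pull down the tag to confirm association with cyclin H and MAT1. Severalfold better recovery is possible, though evidence for its generality is thin.

Grow enough for two or more replicates, each providing about 1 mg of nuclear protein. Include two negative controls: wild-type nuclei given analog, and overexpressing nuclei given ordinary ATP.

Hold cells on ice for 15 minutes in 10 mM HEPES pH 7.4, 10 mM KCl and 2 mM MgCl₂ with protease inhibitors. Dounce, spin through 30% sucrose for 10 minutes at 1,000 × g, and wash three times. Take up the nuclei in 2 mL of this buffer plus 0.5 mM MnCl₂ and 100 µM 6-PhEt-ATP-γ-S, leaving out ATP and GTP. Rotate at 30°C for two hours and spin down.

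Next, test whether the added kinase helped. Treat aliquots with p-nitrobenzyl mesylate and probe for thiophosphate ester, running the controls, original clone and new line together. Submit samples once specific labeling is clearly higher.

Keep sites shared by all experimental replicates, discarding any seen in a negative control. Look for polymerase II among them, searching its noncanonical C-terminal repeats because trypsin cannot cut the consensus ones.

Finally, abundant kinase may label proteins it normally ignores. Cross-check against phosphoproteomics of inhibited cells with native kinase levels, also covering any redundant paralog, and expect only partial overlap. Verify key hits with purified enzyme, and remember that a missing protein may still be a substrate.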